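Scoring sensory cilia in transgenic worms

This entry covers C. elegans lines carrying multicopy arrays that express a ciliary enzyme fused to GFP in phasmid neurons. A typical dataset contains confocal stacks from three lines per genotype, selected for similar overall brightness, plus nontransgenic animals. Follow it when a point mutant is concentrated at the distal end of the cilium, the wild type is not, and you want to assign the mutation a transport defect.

Multicopy arrays often overproduce the fusion, and here it enters a tiny compartment. Weak GFP self-association could retain a locally crowded mutant while sparing the wild type, in every line and at equal overall brightness.

1. Check whether the GFP is monomeric, and remake both genotypes with mScarlet, preserving promoter, linker and position. This is the decisive control because it varies the tag.
2. Match expression across the four constructs and test the red wild type for rescue, since an inactive fusion is no reference.
3. Profile each cilium and compute (tip − background)/(shaft − background) from mean intensities. One means no enrichment. Require a genotype difference exceeding line variation under both tags.
4. Record a transport marker in another color to reveal machinery pileups and, in kymographs, shared movement.
5. Investigate transport if enrichment persists. Otherwise, report a likely tag artifact and check with an epitope-tagged mutant at native expression, because red fusions can also misbehave.

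Evidence on this artifact's cause and frequency is sparse, so test each protein.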